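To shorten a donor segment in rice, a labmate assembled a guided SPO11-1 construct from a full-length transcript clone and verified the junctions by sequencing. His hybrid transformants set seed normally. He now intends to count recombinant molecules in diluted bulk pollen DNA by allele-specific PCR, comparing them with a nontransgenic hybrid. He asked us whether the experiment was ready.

He should first rebuild dCas9-SPO11-1 with intron-containing genomic DNA and demonstrate rescue of a spo11-1 null. A cDNA fusion can be in frame yet nonfunctional, and the native gene explains his seed set.

He also needs mixed pollen from both parents, extracted and amplified in parallel, because false recombinants can rival real ones. With frequencies per amplifiable genome, the fold change is (transformant − mixture)/(nontransgenic − mixture). Outcomes elsewhere are mixed even with care, so he should verify any effect in heterozygous offspring.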